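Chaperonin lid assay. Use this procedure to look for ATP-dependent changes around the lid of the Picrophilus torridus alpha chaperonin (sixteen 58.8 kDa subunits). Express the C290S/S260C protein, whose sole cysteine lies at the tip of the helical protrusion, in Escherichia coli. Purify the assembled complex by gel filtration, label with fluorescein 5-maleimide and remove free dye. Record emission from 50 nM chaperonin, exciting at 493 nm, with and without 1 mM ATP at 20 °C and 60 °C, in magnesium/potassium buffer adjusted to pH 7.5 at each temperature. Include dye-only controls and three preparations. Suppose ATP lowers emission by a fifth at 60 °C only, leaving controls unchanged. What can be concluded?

The decrease indicates that ATP changes the environment of fluorescein at the tip of the helical protrusion, as expected if the lid rearranges. A response at 60 °C but not at 20 °C suits a protein from an organism that grows best near 60 °C. The unchanged dye controls and separately adjusted buffers argue against direct quenching by ATP or a pH shift.

The measurement uses a double mutant, so could the substitutions have made its behaviour unrepresentative? To overturn the conclusion, they would have to create an ATP response that the wild type lacks. Each exchanges only a sulfur and an oxygen atom, the labelling site lies at a protruding tip far from the equatorial ATP pocket, and the protein is purified as an assembled complex. Damage would most likely weaken or abolish a response, whereas this protein responds to its natural nucleotide at its physiological temperature. The substitutions therefore give no good reason to discount the result.

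Conclude that the chaperonin undergoes an ATP-dependent conformational change around its lid at 60 °C, with none detectable by this probe at 20 °C. Report it as a roughly 20% decrease in emission, with the spread across the three preparations. That figure describes the probe's quenching and does not measure the fraction of lids closed.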